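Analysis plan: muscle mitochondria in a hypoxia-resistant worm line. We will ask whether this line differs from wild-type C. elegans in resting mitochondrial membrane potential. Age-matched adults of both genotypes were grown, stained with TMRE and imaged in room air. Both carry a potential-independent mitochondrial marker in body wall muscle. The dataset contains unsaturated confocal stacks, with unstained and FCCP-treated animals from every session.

Rationale. Following severe hypoxia, TMRE labels mitochondrial protein aggregates as puncta that can inflate estimates of potential and need separate counting. Our animals were never deprived of oxygen, and such puncta are rare in normoxia. We will therefore use standard whole-mask quantification without spot exclusion.

Measurement. We will subtract a constant background obtained from unstained animals of the matching genotype. Mitochondria will be segmented from the marker channel in individual focused slices, so that weak TMRE uptake cannot cause them to be missed. An analyst blinded to genotype will review the overlays and staining pattern as routine quality control.

Primary outcome. Each animal will contribute its median mitochondrial TMRE intensity, scaled to wild type from the same session. We will report the genotype difference with a confidence interval, accounting for session.

Interpretation. Provided that FCCP collapses the fluorescence and dye loading is comparable between genotypes, a lower value will be read as a lower resting potential.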